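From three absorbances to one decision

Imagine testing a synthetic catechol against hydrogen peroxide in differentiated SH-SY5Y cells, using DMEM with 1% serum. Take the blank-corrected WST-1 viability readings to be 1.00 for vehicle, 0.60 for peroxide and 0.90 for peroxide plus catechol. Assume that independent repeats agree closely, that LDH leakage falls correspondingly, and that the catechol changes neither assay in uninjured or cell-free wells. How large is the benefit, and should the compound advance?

WST-1 color reflects the metabolic activity of the cells in a well. Call the uninjured signal V. Peroxide lowers it to P, so the signal available for rescue is V − P. A protectant brings the reading up to C, preserving C − P of that amount. Dividing gives:

Percent protection = 100 × (C − P) / (V − P).

For the assumed readings, this is 100 × 0.30 / 0.40, or 75%. Simply quoting 90% viability would credit the catechol with signal that peroxide never removed.

All three terms belong to one medium and one level of injury. A numerator near zero therefore cannot establish inactivity elsewhere. In differentiated SH-SY5Y cells, carnosic acid gives no detectable rescue in low-serum DMEM but clear rescue in Neurobasal/B27, where the same peroxide dose does more damage. That is why a DMEM negative calls for comparing both media at equal injury.

Here the numerator is large and reproducible, and the membrane damage assay agrees. No protection has been missed, so a second medium would not alter the decision. Report 75% protection under these conditions, with its confidence interval, and advance the catechol.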